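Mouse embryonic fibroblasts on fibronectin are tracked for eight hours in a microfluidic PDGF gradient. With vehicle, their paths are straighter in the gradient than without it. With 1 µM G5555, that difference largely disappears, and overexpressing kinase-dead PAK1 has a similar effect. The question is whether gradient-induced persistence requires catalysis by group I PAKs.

Start with what a track measures. Over a fixed duration, persistence is P = net displacement / path length. Cells have some persistence without any cue, so the gradient response is R = P(gradient) − P(no gradient).

Now consider what the drug changes. It stops substrate phosphorylation, costing an amount C of the response. It also leaves PAK able to bind Rac, probably without the autophosphorylation that normally releases it. The retained protein appears to scaffold excess PI3K signalling, whose actin waves may mask the cue. Call that cost S. Treating the costs as additive, purely for bookkeeping, gives:

D1 = R(vehicle) − R(G5555) = C + S.

One equation cannot fix two unknowns. Kinase-dead PAK and other kinase inhibitors carry both terms too, and lowering the dose need not remove S. We need a condition that suppresses S, which PI3K inhibition supplies:

D2 = R(PI3K inhibitor) − R(both) ≈ C.

The design therefore has four treatments, each with and without a gradient. Start with 10 µM LY294002 and add drugs an hour before tracking.

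Each assumption implies a check.

1. S may be absent here, because results differ across labs and phospho-AKT even falls in some cancer lines. First compare G5555 with vehicle at the assay's dose and timing, measuring phospho-AKT/total AKT, spreading and cortactin rings in at least 100 cells per replicate. Low bulk phospho-AKT cannot exclude local PIP3, so still obtain D2.
2. R must survive LY294002 alone. Otherwise D2 approaches zero merely because nothing is left to lose.
3. Co-treatment must suppress the excess in those same readouts while PAK remains inhibited. Adjust doses until both hold.

If D2 is then near zero, the response can run without PAK catalysis under PI3K inhibition. If D2 lies between zero and D1, PI3K probably explains part of the defect. A clearly positive D2 supports a direct requirement but cannot prove one, since the mechanism is a model and LY294002 has other targets. Speed and alignment need their own comparisons.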